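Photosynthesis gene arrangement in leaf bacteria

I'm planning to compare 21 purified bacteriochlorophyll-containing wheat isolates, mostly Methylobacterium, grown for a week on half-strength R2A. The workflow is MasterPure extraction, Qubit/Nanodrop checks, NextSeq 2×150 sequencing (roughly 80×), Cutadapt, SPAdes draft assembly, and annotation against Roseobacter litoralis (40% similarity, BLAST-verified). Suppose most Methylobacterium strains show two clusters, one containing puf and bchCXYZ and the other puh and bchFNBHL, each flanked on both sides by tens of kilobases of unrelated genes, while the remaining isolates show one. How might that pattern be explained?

Short-read draft assemblies can break one cluster across two contigs, so the first question is whether the split is real. An assembly break would leave photosynthesis genes at or near contig ends. Here, each block has tens of kilobases of unrelated genes on both sides, and the arrangement recurs in independently assembled strains at roughly 80× coverage. Fragmentation cannot explain that.

Many anoxygenic phototrophs keep these genes in one cluster of roughly 40–50 kb. However, bchCXYZ with puf and bchFNBHL with puh form separate transcriptional blocks, which shared regulators can coordinate at a distance. An inversion or translocation between them could therefore preserve function. Matching flanking genes among strains, together with a core-genome tree, would help distinguish one inherited event from repeated rearrangements or horizontal acquisition. The split need not confer any advantage on leaves to persist.

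The pattern reflects a real difference in genome organisation, most simply explained by a rearrangement that split the cluster in an ancestor of those Methylobacterium strains, while the other isolates retained the contiguous form.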